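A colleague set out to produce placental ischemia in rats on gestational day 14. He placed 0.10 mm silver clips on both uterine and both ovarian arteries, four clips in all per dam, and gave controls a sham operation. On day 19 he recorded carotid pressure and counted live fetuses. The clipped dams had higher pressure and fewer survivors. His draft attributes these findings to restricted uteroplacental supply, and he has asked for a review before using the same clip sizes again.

Data like these arise when clips limit the blood entering the uterine circulation, a loop fed from both its ovarian and uterine ends, and the mother and fetuses respond over the following days. What else loses blood depends on where the clips sit.

Interpretation needs extra care when the operation includes the customary 0.20–0.23 mm clip on the aorta. That clip is almost occlusive when applied, despite its association with a 40% reduction, and it deprives the hindquarters too. Anyone claiming a moderate fall in aortic flow would need a wider, calibrated gap.

Here, all four clips are on uterine and ovarian arteries. The aorta was never narrowed, and the draft claims no percentage reduction in its flow. There is therefore no aortic gap to recalibrate, and 0.10 mm is the appropriate size for the vessels he clipped.

His reading is sound, since both raised pressure and substantial fetal loss are expected with this operation. He should compare the groups as planned, report the clip sites and sizes, and use the same clips for the next cohort.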